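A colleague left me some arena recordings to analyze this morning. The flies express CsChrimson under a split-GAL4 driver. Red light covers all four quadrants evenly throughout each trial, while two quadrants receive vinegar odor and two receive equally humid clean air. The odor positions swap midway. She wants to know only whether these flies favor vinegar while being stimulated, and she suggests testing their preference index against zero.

I would distrust zero if the choice were between red light and darkness. Empty split-GAL4 controls can prefer red light, which can hide avoidance unless I subtract their score. Here every quadrant is equally lit, so attraction to light cannot favor either option. She is also not asking whether activation changes odor preference.

Zero is therefore the right reference. I will calculate (vinegar − air)/total, average both arrangements for each independent group, and run a one-sample t test. A reliably positive mean says these flies favor vinegar during stimulation.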